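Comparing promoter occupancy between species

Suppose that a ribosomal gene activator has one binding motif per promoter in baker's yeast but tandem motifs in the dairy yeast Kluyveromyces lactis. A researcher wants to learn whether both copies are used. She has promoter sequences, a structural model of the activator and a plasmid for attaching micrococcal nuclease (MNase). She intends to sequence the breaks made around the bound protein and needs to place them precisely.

Her most consequential choice is where to attach the enzyme. A minimal linker seems to promise precision, but it only confines MNase near the tagged terminus. A terminus perched away from DNA may then yield no cuts, while a mobile one yields much the same cuts as before. She should therefore retain the customary linker of roughly 33 residues, counting triple FLAG, with mature MNase (83–231), and use her model to compare the two ends. Because support for this default comes from few proteins in baker's yeast, any compact alternative needs a long-linker companion.

She next establishes on a gel that cleavage depends on calcium, which growth cannot tell her. From digests lasting 10 to 60 seconds, she takes the one with the greatest contrast at known targets. Her signal is end counts multiplied by genome size and divided by mapped fragments, minus the corresponding free MNase value. Averaging it over strong, isolated, co-oriented motifs reveals how many peaks one bound protein makes. That template, with mutations of each copy, shows whether both are used.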